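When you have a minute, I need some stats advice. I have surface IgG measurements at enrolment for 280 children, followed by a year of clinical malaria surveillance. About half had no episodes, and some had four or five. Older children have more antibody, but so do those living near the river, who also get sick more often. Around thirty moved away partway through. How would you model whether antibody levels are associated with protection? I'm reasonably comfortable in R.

I'd use negative binomial regression on episode counts, with a time-at-risk offset so children who moved contribute until departure:

`MASS::glm.nb(episodes ~ log2(IgG) + splines::ns(age, 3) + river + offset(log(days_at_risk)), data = d)`

The exponentiated IgG coefficient is the rate ratio per doubling of antibody.

- Exposure raises both antibody and risk, which can hide protection. Use distance to the river if available, and add bednet use and enrolment parasitaemia.
- Subtract about 14 days at risk after each treatment, depending on the drug.
- Half having no episodes doesn't itself require zero inflation. Check with DHARMa first.
- For shared households, add a random intercept in glmmTMB.

If transmission is strongly seasonal, use an Andersen-Gill model clustered by child. Either way, check whether the leavers differed at baseline.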